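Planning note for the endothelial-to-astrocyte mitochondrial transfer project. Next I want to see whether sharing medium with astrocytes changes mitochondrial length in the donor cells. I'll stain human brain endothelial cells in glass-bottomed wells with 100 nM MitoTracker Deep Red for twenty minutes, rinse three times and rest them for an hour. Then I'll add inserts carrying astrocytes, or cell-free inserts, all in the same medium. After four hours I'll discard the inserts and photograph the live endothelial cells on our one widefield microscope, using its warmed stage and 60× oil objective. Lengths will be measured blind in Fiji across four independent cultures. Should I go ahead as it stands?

The usual worry with MitoTracker in a transfer project is that dye leaks into recipient cells and mimics transferred mitochondria. Here you are measuring the stained donors and discarding the astrocytes, so that cannot create a false result. The dye can also affect mitochondrial function, but 100 nM for twenty minutes is an ordinary loading, and both groups receive it before their treatments differ. Although uptake depends on membrane potential, Deep Red is reasonably well retained afterwards, so a modest change in potential is unlikely to make mitochondria vanish from your measurements.

Placing and removing inserts could disturb the cells, but your cell-free inserts reproduce that handling, and using the same medium removes differences in formulation. Astrocytes will consume nutrients as well as release factors, but both are part of sharing medium, which is what you are asking about. Four hours is ample for fission and fusion to alter length, and removing the insert leaves the conditioned medium on the cells.

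Widefield imaging can merge overlapping mitochondria near the nucleus, but endothelial cells are thin, and a 60× oil objective readily resolves micron-scale lengths through most of their cytoplasm. Still images in far-red light carry little risk of light-induced fragmentation, while the warmed stage limits cooling and live imaging avoids fixation artefacts. Blind measurement deals with selective tracing, and four independent cultures give you real replication, though a subtle effect could be missed.

None of these risks looks likely to manufacture a difference or hide a substantial one. Go ahead as planned.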